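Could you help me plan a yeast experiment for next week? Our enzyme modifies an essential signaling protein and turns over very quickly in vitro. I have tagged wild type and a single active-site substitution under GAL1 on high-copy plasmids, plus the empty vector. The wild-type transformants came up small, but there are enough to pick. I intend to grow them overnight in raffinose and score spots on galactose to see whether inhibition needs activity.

Plan to score glucose as your low-expression experiment. Those small colonies suggest that GAL1 leak already supplies enough enzyme to inhibit growth. On galactose, slight activity in the mutant could stop growth too and conceal the difference.

1. Pick several fresh transformants, including small ones, into selective glucose medium. Skip raffinose, which relieves repression and may select suppressors.
2. Set all cultures to OD600 1.0 and dilute in fivefold steps. Put 4 µL spots on selective glucose and galactose plates, and give them three to five days at 30°C.
3. Examine glucose first. Poor wild-type growth beside a mutant that resembles the vector supports a need for catalysis, even if galactose stops both.
4. If both are healthy on glucose, judge galactose. Failure of both there calls for a titratable promoter. If both fail on glucose, lower the copy number.
5. Blot for the mutant after brief induction, and measure its activity in vitro. Plates alone cannot distinguish residual catalysis from harm caused by excess protein.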